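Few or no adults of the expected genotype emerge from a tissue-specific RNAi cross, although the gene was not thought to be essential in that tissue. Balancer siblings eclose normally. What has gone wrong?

Most likely the Gal4 is also active somewhere vital during development, as many "specific" drivers are. An off-target effect comes next, or the gene really is needed in your tissue.

Cross the driver to a second, non-overlapping hairpin. Survival with good knockdown points to an off-target or insertion effect, so switch hairpins. This is a known problem with VDRC KK lines carrying the 40D insertion. If both kill, map expression with UAS-GFP or G-TRACE and try another driver. Gal4 too weak to give visible GFP may still drive RNAi, so stain for the target protein before ruling out a suspect tissue. Include a control hairpin cross to exclude driver toxicity, and look for dead pupae, using a Tb-marked balancer to distinguish siblings.

To get adults, add tub-Gal80ts, raise at 18°C and shift to 29°C after eclosion for five to seven days. Meanwhile, simply rearing at 18°C may give you survivors.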